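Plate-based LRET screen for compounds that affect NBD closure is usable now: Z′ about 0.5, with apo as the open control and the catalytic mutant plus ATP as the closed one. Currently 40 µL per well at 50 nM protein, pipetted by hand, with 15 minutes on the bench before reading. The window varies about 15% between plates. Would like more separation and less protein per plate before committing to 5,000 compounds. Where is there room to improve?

The best gains are probably in smaller wells, automated dispensing and letting closure reach a plateau. I'd work in this order:

- Follow both controls for an hour. If they are still changing at 15 minutes, timing could explain the plate variation. Incubate sealed at a fixed temperature until stable.
- Try 15 to 20 µL in white, low-volume 384-well plates at 10, 25 and 50 nM protein. Using 15 µL at 25 nM saves about fivefold. Keep any detergent concentration constant.
- Use a dispenser or electronic multichannel, then spin briefly, since pipetting errors and bubbles matter more in small wells.
- Divide sensitized acceptor emission by donor emission to cancel volume differences. Start with a 50 to 100 µs delay and compare integration windows, as shorter ones favor the faster-decaying closed state.
- Check that Mg-ATP is saturating in the closed control, and remove free label and aggregates to improve separation.

Normalize each plate to 16 wells of each control with matched DMSO. Screen near half-maximal closure if you want both openers and closers, and flag compounds that disturb the donor signal unexpectedly.

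Before committing, run a 320-compound pilot on two days, aiming for Z′ of 0.6 or better. If dilution costs too much precision, 50 nM in 15 µL still saves over 60%.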